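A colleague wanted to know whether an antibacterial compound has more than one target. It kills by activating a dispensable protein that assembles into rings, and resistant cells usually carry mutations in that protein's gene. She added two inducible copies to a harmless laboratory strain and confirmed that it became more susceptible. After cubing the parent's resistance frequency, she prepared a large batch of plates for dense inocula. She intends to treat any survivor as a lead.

The weak step is cubing the frequency, which assumes that all three copies must fail. An ordinary missense change can leave a subunit able to bind its partners but unable to finish assembly. It then ties up healthy subunits in inactive complexes. One mutation can therefore give resistance, and the frequency may not fall at all. Greater susceptibility shows only that her added copies work.

She should first run a pilot beside the parent, using independent cultures and budgeting for the parent's frequency. Expected colonies equal cells plated times frequency, so at 10⁻⁶, plates receiving 10⁷ to 10⁸ cells give about 10 to 100.

She should also measure the protein in both strains with inducer, drug, both and neither. If the drug boosts the native promoter, that copy may supply most subunits. Its mutants would then be highly resistant, while mutants in weaker copies would be moderately resistant. A survivor becomes a lead only after separate sequencing shows every copy and promoter intact.

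Evidence for this behavior is narrow, so her pilot should decide. An unchanged frequency calls for rethinking the design.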